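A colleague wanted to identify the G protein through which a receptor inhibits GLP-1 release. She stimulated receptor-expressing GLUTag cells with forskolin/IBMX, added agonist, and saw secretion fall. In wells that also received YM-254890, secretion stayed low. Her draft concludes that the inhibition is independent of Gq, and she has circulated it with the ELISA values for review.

Data like these can arise whether or not the receptor uses Gq. YM-254890 (YM) lowers forskolin/IBMX-stimulated secretion on its own, so it can remove the receptor's inhibition while keeping release low. This persists at 100 nM, and forskolin alone is also suspect. The cause is unknown, and the evidence covers only this cell line and inhibitor. She should repeat the work as follows.

1. Replace the stimulus, which matters most. Use 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. It activates protein kinase C downstream of Gq, giving a roughly fourfold rise that YM does not detectably reduce.

2. Find the lowest YM concentration that nearly abolishes agonist-evoked calcium flux, starting near 100 nM with 15–30 minutes of pretreatment. Calcium responses to 15 mM KCl should survive.

3. Collect basal, stimulus-only, and stimulus-plus-agonist samples, with and without YM, from receptor-expressing and control cells. Verify first that YM spares the stimulus-only response.

4. Check that the receptor still inhibits release. Under PMA, agonist effects may be modest and constitutive inhibition may vanish. If the effect is lost, pilot 50 mM KCl, which largely escapes suppression but is less well tested. A result obtainable only with forskolin/IBMX remains provisional until confirmed genetically.

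5. Compute 100 × (stimulus plus agonist / stimulus only − 1) separately for vehicle and YM, and compare across independent experiments. Weaker inhibition with YM supports Gq involvement, while unchanged inhibition despite verified blockade argues against it. Inspect raw values, because ratios cannot fully repair heavy suppression.

6. Test Gi/o alongside, using 100 ng/mL pertussis toxin overnight and inhibition by 1 µM somatostatin as the positive control. Forskolin/IBMX is suitable for this arm because the toxin spares its response. Measure secretion itself, since calcium and even cAMP can rise while release falls.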